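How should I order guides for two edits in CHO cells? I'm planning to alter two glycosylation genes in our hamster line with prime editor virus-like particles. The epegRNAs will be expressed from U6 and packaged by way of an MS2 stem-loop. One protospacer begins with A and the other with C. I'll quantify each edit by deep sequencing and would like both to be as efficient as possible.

Particles of this kind edit some sites in cultured cells roughly three to five times less well when the spacer carries an additional, mismatched 5′ G. That is just what the standard U6 cloning rule would usually give you. The figure comes from only a few sites, and the loss differs among targets.

For each gene, order the 20 bases directly upstream of the PAM as your main design. Add a version with base one changed to G, plus the conventional 21-base version for comparison. Confirm that neither your overhangs nor your backbone contributes another G.

Starting with A is fine, since the native spacer is the better editor where the penalty occurs. Whether a native C start does equally well is unknown, so the substituted version deserves particular attention at your second gene.

Make and concentrate the particles together, titrate equal volumes in replicate, and sequence DNA harvested at 72 hours. Compare correct, indel-free read fractions below the plateau. At each gene, use the better 20-base guide unless the longer one leads by more than the replicate spread.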